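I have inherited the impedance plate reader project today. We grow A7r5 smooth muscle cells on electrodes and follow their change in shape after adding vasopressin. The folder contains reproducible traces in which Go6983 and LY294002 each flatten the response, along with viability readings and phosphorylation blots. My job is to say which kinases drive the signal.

I should run unrelated inhibitors of both kinases, with nifedipine and diltiazem in separate wells, before naming either kinase. Go6983 and LY294002 both reportedly affect L-type calcium channels, so one action could flatten both traces despite every control in that folder. Electrodes cannot identify a drug's target.

I will titrate everything, verify lasting kinase suppression and try PMA alone for sufficiency. Only agreement between independent perturbations earns an assignment. If the response survives verified suppression, the original hit was probably off-target. Even if both channel blockers work, I will want knockdown confirmation.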